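Measuring the stored lipid Gb3 is meant to show which enzyme treatment works better in Fabry mice. I've been reading that kidney holds hydroxylated forms which scarcely budge, and nobody knows why. Summed with the rest, they narrow the apparent gap between treatments.

My other reading concerned thalamic neurons during alternating stimulation of the cerebellum. Many fire at two opposite phases, so averaging their spike phases makes tightly driven cells seem idle. In each case I'd need to see the pieces before believing the total.

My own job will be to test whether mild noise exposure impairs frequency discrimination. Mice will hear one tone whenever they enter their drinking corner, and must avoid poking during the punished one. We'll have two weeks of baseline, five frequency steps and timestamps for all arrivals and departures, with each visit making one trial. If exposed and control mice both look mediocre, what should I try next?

My trial count is another total with potentially unlike pieces inside it. Real drinking attempts are my treatable lipid. Momentary visits, probably unrelated to thirst, are my inert pool. They don't oppose the signal as the second spike peak does, but they register as withholding under either tone. False alarms climb, d′ shrinks and both groups' thresholds look too high, which might obscure a deficit.

So I'll try a duration histogram before more animals. Using safe visits, preferably from before punishment starts, I'll look for a narrow peak with almost no pokes, then exclude visits in that range with one cutoff for both tones. Lipids can be sorted by structure, whereas my sorting will also catch mice fleeing a tone they recognised. I'll therefore try neighbouring cutoffs and present the group comparison with and without exclusion.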